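Can a mutation remove just one of a protein's partnerships? The S94A variant of the gene regulator YAP is meant to lose only TEAD, but the affected region also serves SRF. Some mammary cell responses vanish with the mutant, although depleting TEAD actually strengthens them. Wherever two jobs share a structure, disabling one risks the other, and the first gains undeserved importance.

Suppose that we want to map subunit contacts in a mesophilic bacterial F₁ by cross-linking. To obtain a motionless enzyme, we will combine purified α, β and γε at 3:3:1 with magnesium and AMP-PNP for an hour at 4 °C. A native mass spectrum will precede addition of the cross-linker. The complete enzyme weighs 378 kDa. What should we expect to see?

This plan also alters a site with two jobs, since nucleotide sites both perform catalysis and lie where subunits meet.

- AMP-PNP matches the S94A mutation.
- Hydrolysis matches TEAD binding, the intended loss.
- Ring completion matches SRF association, which is assumed to survive.

The product may therefore be too small. We would map an unfinished complex, and might infer that finishing it takes hydrolysis. The comparison suggests that risk, but supplies neither a mechanism nor a mass.

From what is known of F₁ itself, provisionally expect nothing above α₂β₂γε, about 270 kDa. Analogues can differ here, for ADP and ATPγS can give the whole ring where AMP-PNP does not. Whether the third pair fails to join or is easily lost remains unknown, and laboratories do not all agree, so check before cross-linking. Prepare parallel samples with all three ligands and with ATP, at 2 mM plus 2 mM MgCl₂, and maintain both during measurement. Take forward an ATP substitute only if its own spectrum shows the 378 kDa complex.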